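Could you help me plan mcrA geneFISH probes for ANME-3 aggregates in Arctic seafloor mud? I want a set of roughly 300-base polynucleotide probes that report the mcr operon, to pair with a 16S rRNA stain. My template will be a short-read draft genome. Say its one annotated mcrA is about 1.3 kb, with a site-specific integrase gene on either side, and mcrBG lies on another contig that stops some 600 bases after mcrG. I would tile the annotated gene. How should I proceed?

Establish which sequence belongs to the operon before you tile anything. In several ANME-1 drafts, a short mcrA between integrases is the only annotated copy, yet another mcrA fragment lies unannotated beside mcrBG. Your ANME-3 genome may or may not share that arrangement, but it has the same warning signs, and probes made from the listed gene could represent the wrong locus.

1. Align the annotated gene to a full-length mcrA from a close relative. Note which positions it lacks, and confirm the integrase genes on both sides.

2. Take the 600 bases after mcrG from the contig's nucleotide sequence. Search them against the reference with blastx or a nucleotide aligner. This step matters most, as searching predicted proteins cannot reveal an uncalled fragment.

3. Put any fragment on the same alignment as the short gene. A single split gene gives complementary pieces at contig ends. If yours cover common positions while having different neighbors, adopt two loci as your working assumption, whether they reside in one genome or in relatives binned together.

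4. If you find overlap, or cannot tell, recover the sequence beyond mcrG. Use long reads, or amplify from mcrG to a conserved site near the far end of mcrA and sequence the product. The contig alone has room for two probes at most.

5. Design probes along the mcrA that is physically linked to mcrG. Match their melting behavior and screen them against the rest of the metagenome.

6. Compare each probe with the short gene. Long probes tolerate mismatches, so expect a very similar copy to bind them too. For an operon-specific signal, favor regions absent from the short gene and extend the set into mcrBG.

Hold the probe order until that comparison is done, and then build the set from the mcrG-linked sequence.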